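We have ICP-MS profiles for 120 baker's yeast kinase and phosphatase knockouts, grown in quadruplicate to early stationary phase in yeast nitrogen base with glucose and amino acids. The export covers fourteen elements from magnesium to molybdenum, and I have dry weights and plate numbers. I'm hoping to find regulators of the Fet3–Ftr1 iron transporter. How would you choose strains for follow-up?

Most people would sort the iron column, then look for compensating gains in cobalt, manganese or zinc. In replete medium, however, even losing Fet3 can leave those metals and copper statistically unchanged, with only molybdenum going up.

Correct your values for dry weight and plate. For each element, subtract the reference median and divide by the robust standard deviation. Take forward anything scoring above about 3.5 for Mo, as well as anything below −3.5 for Fe or Cu, because uptake mutants do lose those metals in some labs' hands. The Mo-only pattern has little independent support, so verify it by putting FET3, FTR1 and CTR1 deletions and iron-starved wild type through your procedure.

For a high-Mo strain, make iron shortage your working hypothesis even if total iron is normal. Fet3 needs copper, so the fault may lie in copper delivery. The chief rival is a mitochondrial defect, which reduced K and Mn would favor. To decide, assay iron-regulon expression and chelator sensitivity, then see whether supplying iron or copper corrects Mo and any poor growth on glycerol.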